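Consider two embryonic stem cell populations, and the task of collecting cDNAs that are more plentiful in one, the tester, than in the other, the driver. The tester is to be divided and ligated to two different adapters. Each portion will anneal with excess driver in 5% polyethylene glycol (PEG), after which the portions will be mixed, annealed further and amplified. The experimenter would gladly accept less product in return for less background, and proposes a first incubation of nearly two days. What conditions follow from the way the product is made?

Work backward from the PCR. In suppression subtractive hybridization, only duplexes with a different adapter at each end amplify efficiently. Each first-step tube holds just one adapter, so these duplexes can arise only after mixing, from strands that are still single.

The first incubation thus has two effects. It ties up shared sequences with driver, which is its purpose, and it also lets tester strands pair within their own tube. A smooth exchange of quantity for purity might seem to follow. With embryonic stem cell cDNA, however, going past about 18 hours while holding PEG at 5% leaves no amplifiable library at all.

The likely explanation is that too few single strands remain to find partners. PEG crowds DNA and speeds annealing, which would help just such scarce strands. Whatever the cause, 15% PEG in the second incubation lets libraries amplify after a 45-hour first one, and longer first steps then do improve enrichment.

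The addition follows from a mass balance. If a pool of volume V is at 5% and the stock is at S%, the volume to add is V × (15 − 5)/(S − 15). This gives the procedure.

1. Combine each adapter-ligated tester portion with a 35-fold excess of driver in 5% PEG, and denature.
2. Anneal the portions separately for 45 hours.
3. Pool them, and do not denature again, since that would undo the pairing already achieved.
4. Add stock according to the actual pooled volume. For 10 µl and 55% stock, this is 2.5 µl.
5. Anneal for 24 hours, then fill in the ends and amplify as usual.

Expect the extra PEG to improve enrichment of a transcript absent from the driver more than tenfold, with shared transcripts persisting at low levels. Constant 5% is workable with a first step under about 18 hours, but enrichment is weaker. Since this experimenter wants low background, choose the long incubation followed by 15% PEG.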